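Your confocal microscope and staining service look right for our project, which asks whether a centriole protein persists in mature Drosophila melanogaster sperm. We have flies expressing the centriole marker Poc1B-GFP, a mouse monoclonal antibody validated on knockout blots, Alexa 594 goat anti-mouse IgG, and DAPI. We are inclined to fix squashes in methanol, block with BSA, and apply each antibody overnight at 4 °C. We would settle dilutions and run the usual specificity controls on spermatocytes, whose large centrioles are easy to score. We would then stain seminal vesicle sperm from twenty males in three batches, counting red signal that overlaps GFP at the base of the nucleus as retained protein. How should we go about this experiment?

Red signal at the base of the nucleus has to mean retained protein, and its absence has to mean loss. Would controls on spermatocytes establish either?

I first wonder about methanol, which can dim GFP. It is a standard centriole fixative, though, and a lost marker would be obvious immediately. Bleed-through also seems minor, since GFP and Alexa 594 separate well with sequential confocal scanning.

What happens to the centriole between the control stage and the scored stage? The cell sheds most of its cytoplasm, the nucleus condenses into a needle, and the centriole is remodelled and packed tightly against it. An IgG is roughly ten to fifteen nanometres across, and two must get in successively, whereas GFP was incorporated beforehand. The centriole could therefore glow green and contain the target while staying dark in red. Overnight incubation helps with slow diffusion, but cannot uncover a buried epitope.

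Could the error run the other way? Mature sperm present dense surfaces and proteins that spermatocytes lack, and either antibody might stick there. A knockout blot tests denatured extracts, so it cannot exclude this. With confocal resolution around 250 nanometres, binding beside the tiny centriole would look like overlap. Twenty males and three batches would simply reproduce either artefact.

I am fairly confident that spermatocyte controls alone leave a real risk of misreading the sperm, though I cannot tell whether this antibody will misbehave. I would keep the staining plan and add two controls on seminal vesicle sperm in each batch. One is sperm lacking the target, taken through both antibodies, with an isotype-matched primary as a weaker substitute if knockouts make no mature sperm. The other is Poc1B-GFP sperm stained with mouse anti-GFP and the same red secondary, to test whether antibodies reach the centriole. Signal that disappears in the knockout supports retention, while a blank alongside successful anti-GFP staining supports reporting the protein as undetectable. If anti-GFP also fails, a blank says nothing about loss.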